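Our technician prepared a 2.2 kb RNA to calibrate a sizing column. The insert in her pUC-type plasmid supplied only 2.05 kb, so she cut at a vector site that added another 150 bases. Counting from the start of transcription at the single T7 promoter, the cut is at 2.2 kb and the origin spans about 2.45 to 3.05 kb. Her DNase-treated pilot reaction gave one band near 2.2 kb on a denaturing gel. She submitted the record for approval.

The cut lies about 250 bases before the origin begins, so the polymerase runs out of template without ever entering it. That makes her use of vector sequence acceptable.

Borrowing length from a backbone becomes a problem when the transcript crosses a pUC-type replication origin. Around half of the T7 polymerases can end there, producing a shorter RNA alongside the intended one. The usable length is therefore the distance from the transcription start to the origin's near edge. She has 2.45 kb available and uses 2.2 kb. Although the origin remains on the linearized plasmid, it has no effect on a transcript that does not reach it.

Her pilot gel agrees with the map and supports the ordinary reading that she has made a run-off product of the right size. The record can be approved as written. She should confirm complete digestion for the larger template batch, transcribe under the same conditions, treat with DNase, and clean up the RNA. After a routine gel check, it can go on the column.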